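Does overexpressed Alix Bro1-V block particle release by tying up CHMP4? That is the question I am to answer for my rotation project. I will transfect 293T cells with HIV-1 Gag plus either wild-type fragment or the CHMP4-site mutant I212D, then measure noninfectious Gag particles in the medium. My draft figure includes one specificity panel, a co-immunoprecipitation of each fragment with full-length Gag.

First I must add Gag lacking p6 and Gag lacking NC to that panel, using my release-assay constructs at matched expression and inputs. Wild type has to bind each version.

Full-length Gag offers two contacts, so it can conceal the loss of one. I212D's binding to it rests on anecdote, and the mutant loses p6-deleted Gag on blots nobody has quantified, probably because its NC contact is impaired. If I see that loss too, I will call any failure to inhibit confounded and won't credit it to CHMP4 alone.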